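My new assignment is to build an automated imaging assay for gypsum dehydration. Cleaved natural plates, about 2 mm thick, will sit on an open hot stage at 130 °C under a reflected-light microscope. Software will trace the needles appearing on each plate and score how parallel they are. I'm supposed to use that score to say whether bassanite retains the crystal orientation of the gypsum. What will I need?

Changing the microscope doesn't get me below the surface. Plates this thick grow aligned needles while their bassanite is unoriented by bulk diffraction, so my score would overstate alignment. Adding whole-plate X-rays could push me into the opposite mistake, because gypsum ground before heating does give locally single-crystal patterns. It isn't settled whether the grinding or the finer probe is responsible, so I need both.

I'll make micrometre powder and then give it 1 hour at 130 °C. The fraction below 35 µm gets 20 seconds of sonication in absolute ethanol and goes onto carbon-coated grids. I want electron diffraction from patches about 400 nm wide on several grains, capped near 3,400 electrons/Å² at 200 kV. Calcium oxide rings disqualify a pattern, as does loss of the weak odd-l h0l spots along [010].

Clean single-crystal patterns would support inheritance for the powder alone. Naming the orientation relationship would take the same grain indexed on both sides of conversion. I'll keep the hot stage for describing needles and book the transmission microscope for the lattice question.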